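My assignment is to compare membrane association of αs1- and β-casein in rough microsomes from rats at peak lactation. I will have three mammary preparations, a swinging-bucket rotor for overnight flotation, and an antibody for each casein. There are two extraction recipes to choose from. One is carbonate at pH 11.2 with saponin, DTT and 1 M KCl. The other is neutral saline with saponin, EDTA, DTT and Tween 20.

What will a floating band actually tell me? Only that protein and membrane ended up in one fraction. Whenever a readout pools adjacent compartments, one inherits the other's signal. Tension imaging seems to suffer from this: a cell's bottom membrane reads high at its edge, probably because the upper membrane enters the same optical section.

For me, the adjacent compartment is a lumen full of aggregated casein. Unless I both open it and disperse its contents, I'll overestimate binding and might conclude that both caseins attach.

I couldn't have guessed which recipe does that better. Carbonate sounds more thorough, yet with all those additions it still leaves some β-casein and soluble protein disulfide isomerase (PDI), and part of this floats. The evidence is qualitative, and the reason unsettled.

So I'll take the second recipe, which dissociates micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.1% saponin and 0.3% Tween 20, for 30 minutes at 4°C. I won't raise the Tween, since 1% removes some bound αs1-casein. After pelleting, washing and flotation, I expect PDI in the supernatant, no detectable β-casein in the gradient, and some αs1-casein floating with calnexin.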